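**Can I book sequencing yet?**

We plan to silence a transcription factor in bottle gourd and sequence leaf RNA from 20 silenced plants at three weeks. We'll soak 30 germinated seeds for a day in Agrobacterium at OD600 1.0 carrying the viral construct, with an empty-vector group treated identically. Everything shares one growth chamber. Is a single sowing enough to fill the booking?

**Best answer**

Most people would worry that the vector itself changes gene expression, but your matched empty-vector group covers that.

I'd question the schedule's reliance on one heavy, prolonged dose. Yield frequently rises with dose and then falls again, as unwanted effects overtake the wanted one. Chemists labelling ketones in natural organic matter get almost as little product from a great excess of reagent as from too little, and can't say why.

Here the reagent is Agrobacterium, and bottle gourd seeds soaked at 1.0 are well beyond their optimum, perhaps owing to stress or defence responses. Expect around seven silenced plants, leaving most of your booking empty.

Use OD600 0.4 for both groups. Leaf-infiltration densities are too high for this long an exposure, whereas a plain one-day soak at 0.4 can silence about nine in ten, with no vacuum or wounding. That would give you some 27 candidates. The figure rests on little evidence, so check a small batch by RT-qPCR first, and book once it shows that 30 seeds will supply your 20.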